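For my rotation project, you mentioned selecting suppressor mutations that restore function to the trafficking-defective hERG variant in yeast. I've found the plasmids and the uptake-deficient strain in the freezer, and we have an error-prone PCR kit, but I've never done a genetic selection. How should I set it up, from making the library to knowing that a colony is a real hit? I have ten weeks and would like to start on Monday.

Start on Monday by finding a potassium concentration at which wild-type hERG rescues your strain and the variant doesn't. Everything depends on that gap. Look around 5 to 10 mM KCl, just below where empty vector starts to grow. At 1 mM or less even wild-type hERG is likely to look dead, probably because it's mostly shut at yeast's very negative membrane potential. Rescue varies between labs and may not distinguish your variant, so confirm both before making a library.

Revive on YPD plus 100 mM KCl, sequence the plasmids (ideally high-copy and codon-optimised), and transform in both, plus empty vector and ideally KAT1 as a positive control. Spot washed cells on selective arginine phosphate agarose with 0.5, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl, at room temperature and 30°C. Choose the condition with the cleanest separation while vector barely grows, then plate a million variant cells there to measure background. If both alleles rescue, try 34°C to sharpen the folding defect, checking that wild type still works. If there's no gap by week three, discuss testing targeted suppressors in mammalian cells.

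In weeks three and four, mutagenise 500 to 1,000 bases around the affected domain, aiming for one to three changes per copy. Use several separate PCRs so that hits are independent. Cotransform about 1 µg of product with 200 ng of variant plasmid cut within that region, leaving 40 to 50 bases of overlap at each end for yeast to recombine. Use high-efficiency lithium acetate transformation and include a cut-vector-only control. Aim for 50,000 to 100,000 transformants on 100 mM KCl, and sequence ten to check the mutation rate.

In weeks five and six, pool and freeze the colonies, keeping each PCR's library separate. Wash and plate tenfold library coverage at your chosen concentration, alongside unmutagenised variant. Pick colonies over three to seven days and restreak about 50.

Spend weeks seven and eight recovering plasmids through E. coli and retransforming fresh yeast. This is the decisive test, because chromosomal suppressors are common. Sequence early to discard simple revertants.

Use the last fortnight to rebuild your best few substitutions individually in the original variant. A real hit rescues after rebuilding, and recurrence across libraries strengthens the case. It could still alter gating, so claiming restored trafficking needs surface staining or the mature 155 kDa band in mammalian cells.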